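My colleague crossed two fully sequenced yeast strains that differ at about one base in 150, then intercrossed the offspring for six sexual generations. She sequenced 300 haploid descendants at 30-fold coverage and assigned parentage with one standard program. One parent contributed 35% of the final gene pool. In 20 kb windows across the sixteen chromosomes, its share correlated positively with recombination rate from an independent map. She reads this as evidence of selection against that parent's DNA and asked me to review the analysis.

Her approach is appropriate. A single ancestry map becomes doubtful when the ancestry is old and rare. Tracts are then short and faint, callers miss different ones, and maps may agree well only over several megabases. Easier detection in regions of low recombination can even make the correlation with recombination negative.

This population is six generations from two known parents. Its tracts typically span tens of kilobases or more, and even a 10 kb tract contains over sixty diagnostic sites, each read many times. Essentially all the ancestry is assigned correctly, whatever the local recombination rate. Running several callers to find a trustworthy scale would add little, and her question does not require separating scales.

She can finish in the ordinary way.

1. Mask repeats and poorly mapped sites, and exclude samples that appear mixed or aneuploid.
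2. Keep the existing calls, and average the minor parent's share across descendants in each window.
3. Calculate recombination in the same windows, capping implausible estimates or taking logarithms if rates vary widely.
4. Compute the correlation, and inspect the scatterplot for influential regions.
5. Recompute it sixteen times, leaving out one chromosome each time, to obtain a jackknife interval that allows for chromosome length. Neighboring windows are linked, so they cannot count as independent observations.
6. Add gene density to a regression of ancestry on recombination, and check that the association remains.

Drift has no systematic tendency to align ancestry with recombination. If the interval excludes zero and gene density does not explain the pattern, her reading stands: selection acted against the minor parent's DNA, and more of it persisted where recombination separated it from disfavored alleles. She should state the window size and present the result as a genome-wide association, since it does not identify the selected genes.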